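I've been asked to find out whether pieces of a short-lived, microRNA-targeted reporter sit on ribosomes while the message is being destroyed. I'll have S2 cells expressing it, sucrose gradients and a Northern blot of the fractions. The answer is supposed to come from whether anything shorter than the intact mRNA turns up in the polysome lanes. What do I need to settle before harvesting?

Each lane will be a snapshot of whatever RNA was present at lysis, with transcription supplying whole messages and decay turning them into short-lived pieces. My instinct is to freeze ribosomes with emetine and harvest. But in S2 cells that leaves such a reporter's fragments faint, and I could mistake a normal exposure for a negative. They become prominent when transcription is briefly stopped first.

So I need the half-life. If it's around eight minutes, I'll give 5 µg/mL actinomycin D for ten minutes, then add 100 µg/mL emetine for another ten. The full-length band will be weaker, so these samples won't tell me steady-state amounts.

I'll hybridize separately to the 5′ and 3′ parts of the coding region, since pieces missing their front ends show only with the 3′ probe. A reporter with mutated microRNA sites should give far fewer.

How much fragment signal forms during the emetine step is unsettled, and my write-up will say so. I'm going with about one half-life of shutoff, followed by emetine.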